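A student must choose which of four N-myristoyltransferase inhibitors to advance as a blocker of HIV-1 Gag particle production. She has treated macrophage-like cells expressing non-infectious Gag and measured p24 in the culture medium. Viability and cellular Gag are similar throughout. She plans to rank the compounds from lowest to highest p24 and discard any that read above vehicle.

Question 1: Could she discard her best compound?

Yes. ELISA also counts soluble Gag, which apparently escapes when assembly fails. Total p24 can roughly triple while particles vanish, though that estimate rests on one engineered line.

Question 2: What should she measure?

She should pellet cleared medium through 20% sucrose at about 120,000 g for one hour at 4°C and blot equal proportions of each pellet for Gag.

Question 3: Which compound should advance?

She should favor the lowest ratio of treated to vehicle pelleted Gag, even if its total p24 is high.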